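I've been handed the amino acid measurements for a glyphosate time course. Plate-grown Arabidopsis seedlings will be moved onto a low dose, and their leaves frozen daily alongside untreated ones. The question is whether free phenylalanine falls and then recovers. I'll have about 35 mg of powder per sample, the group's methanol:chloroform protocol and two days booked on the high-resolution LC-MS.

I should use a cold, pH 10 phase separation followed by alkaline resuspension at every time point. Low-dose glyphosate raises arogenate variably in this plant, and without buffer roughly half of it ends up as phenylalanine. Rising arogenate could pass for the very recovery we're asking about. I can't subtract a fixed amount either, because the error follows the ratio of the two compounds.

So each powder gets an hour on ice in 400 µL of 2:1 methanol:chloroform with 25 µM norvaline. I'll spin at 4 °C and mix 175 µL of supernatant with 75 µL of chloroform and 135 µL of 1% 2-amino-2-methyl-1-propanol, pH 10. After another spin, I'll freeze-dry 250 µL of the top layer and redissolve it in 100 µL of 80% methanol with 1 mM NaOH. That leaves 1–5% conversion.

Accurate mass won't identify phenylalanine, since surviving arogenate makes the same ion after the column. I need them separated on zwitterionic HILIC, with a standard marking phenylalanine's retention time.

I'll order the buffer today and use it for untreated seedlings too.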